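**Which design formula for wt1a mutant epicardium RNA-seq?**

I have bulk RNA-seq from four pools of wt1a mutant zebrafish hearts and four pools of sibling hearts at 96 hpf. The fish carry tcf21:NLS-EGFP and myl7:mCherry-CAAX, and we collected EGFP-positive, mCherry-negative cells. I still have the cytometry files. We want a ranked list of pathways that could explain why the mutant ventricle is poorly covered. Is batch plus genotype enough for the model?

That formula is reasonable, but first establish which cells you sequenced. Some ventricular epicardial cells in these larvae are weakly mCherry-positive, so your gate depleted the population you want to explain and probably favored outflow tract epicardium. Losing wt1a reduces ventricular coverage while apparently sparing the outflow tract. Your top pathways could therefore reflect different regional mixtures.

Reopen the cytometry files and record each pool's double-positive fraction among all live EGFP-positive singlets. Then image intact 96 hpf hearts of both genotypes, sensitively enough to see dim mCherry. Count green-only and double-positive cells by region in individual confocal sections. The size of the bias is not established, so you need your own counts.

If the double-positive cells are epicardial, sort again and keep them. Match ventricular coverage between genotypes where possible, confirming that the chosen mutants still show the phenotype.

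No model term can restore discarded cells. If resorting is impossible, report your ranking as coming from tcf21-positive epicardium that is probably enriched for outflow tract and only partly represents the ventricle.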